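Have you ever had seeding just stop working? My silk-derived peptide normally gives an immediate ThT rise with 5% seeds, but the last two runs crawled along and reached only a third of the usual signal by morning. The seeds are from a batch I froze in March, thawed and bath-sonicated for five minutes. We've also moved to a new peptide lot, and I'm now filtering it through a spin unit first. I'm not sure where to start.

I'd suspect the new filtration step first. A spin unit can adsorb peptide or retain it as oligomers, and having less peptide would explain both the slower growth and the lower signal. Measure the concentration before and after filtering, by absorbance at 280 nm if it contains tyrosine or tryptophan, or otherwise by HPLC. Check that the unit is a 0.2 µm filter, because a molecular weight cutoff membrane can retain much more. If you're losing material, switch to a low-binding membrane or spin at about 16,000 g for 10 minutes, and set the concentration afterwards.

The new lot comes next. Its net peptide content may be lower, so the same weight gives you less, while residual TFA can shift the pH of a weak buffer and impurities can slow growth. Check the final pH and compare the certificates for purity, mass, counterion and terminal modifications.

The seeds are third, since freezing can clump them and bath sonication varies a lot with tube position and water level. That mainly slows growth, so they become likelier if the curves eventually reach the usual plateau. Try a fresh aliquot with brief probe sonication on ice, perhaps ten one-second pulses at low power, or grow new seeds.

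One plate should separate these. Run the old lot, if any remains, and the new lot, each filtered and unfiltered, at the same nominal concentration with 5% seeds. Add a set with freshly sonicated recent fibrils if you have them, plus unseeded and seed-only controls, all in triplicate at your usual fixed gain. Recovery without filtering implicates the filter, recovery only with the old lot implicates the peptide, and recovery only with different seeds implicates the March batch. Let it run to a plateau, since a morning reading can't distinguish slow growth from low yield.

If the new lot still fails at matched concentration and pH with good seeds, send the supplier your comparison and ask for a replacement.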